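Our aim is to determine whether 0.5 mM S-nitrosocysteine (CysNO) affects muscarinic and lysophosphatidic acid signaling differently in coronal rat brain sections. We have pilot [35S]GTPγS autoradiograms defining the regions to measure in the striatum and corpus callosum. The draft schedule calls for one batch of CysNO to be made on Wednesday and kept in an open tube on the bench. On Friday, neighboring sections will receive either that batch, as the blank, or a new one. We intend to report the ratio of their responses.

The proposed blank will have spent two days in room light and air, a condition under which CysNO can become a powerful inhibitor of receptor-stimulated binding. Dividing by the little response that remains could make both receptors appear enhanced and conceal opposite effects of fresh donor. Decomposition products are the likely cause, so a faded solution or lost S-NO absorbance offers no reassurance. The evidence is qualitative and the active species is unknown, so we will test our batch directly.

1. The groups will be untreated, pH-matched vehicle, fresh CysNO and Wednesday's CysNO. Untreated sections will supply the denominator.
2. Every group will be tested with muscarinic, lysophosphatidic acid and adenosine A1 agonists. Fresh donor barely affects A1, which makes it a useful indicator of general interference.
3. Immediately before treatment, we will combine 100 µL each of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine. After ten minutes in the dark, we will add 150 µL of 100 mM NaOH and verify the concentration near 335 nm.
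4. Exposure will last an hour during GDP loading, away from light, in dithiothreitol-free buffer with 1 mM EDTA.
5. Because fresh donor can raise basal binding, each group will have its own basal sections. We will report 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).
6. If Wednesday's batch suppresses all responses, we will record probable nonspecific interference and reject it as a blank. It will count as a negative control only if it matches vehicle and untreated sections.
7. We will test whether 1 mM reduced glutathione during labeling removes the fresh-donor effects, without assuming that it reverses those of aged stock.
8. We will also run fresh S-nitrosoglutathione, nitroprusside and 8-bromo-cGMP. Reversible effects restricted to S-nitrosothiols will be taken to support S-nitrosylation, with S-thiolation acknowledged as an alternative.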